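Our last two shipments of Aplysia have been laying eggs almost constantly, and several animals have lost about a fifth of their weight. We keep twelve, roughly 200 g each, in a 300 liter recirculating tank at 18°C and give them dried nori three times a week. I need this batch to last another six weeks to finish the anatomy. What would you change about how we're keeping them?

I'd cool the tank to 14 or 15°C and feed daily. Assuming these are A. californica, warmth encourages laying, and three nori meals a week probably aren't covering the cost. Come down about a degree a day.

Offer fresh Gracilaria or Ulva if you can, starting around 5 to 10 percent of body weight daily and adjusting to appetite. Otherwise, try 1 to 2 g of dry nori each, supplemented with romaine. Clear leftovers daily.

Separate the animals in perforated baskets to stop mating, and remove egg strings promptly, because their pheromones encourage more reproductive activity. Expect some laying to continue regardless.

You also have 2.4 kg of animal in that tank, so check the water before increasing the food, then twice weekly. Aim for undetectable ammonia and nitrite, pH 8.0 to 8.3 and salinity of 32 to 35 ppt, and change about a quarter of the water weekly.

Weigh each animal weekly after a consistent brief drain. Any that keep shrinking despite cooler water and more food are probably senescent, since they only live about a year. Dissect those losing fastest first, and take any that go limp or stop eating straight away. If most are still declining after two weeks, fix the remaining tissue and hold it at 4°C in PBS with 0.05 percent sodium azide.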